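When does a healthy yield conceal a failure? One case in my reading concerns bacteria engineered to put phosphoserine at a stop codon. In strains lacking a termination factor, unsuccessful insertion adds an ordinary amino acid, so plenty of protein appears, often mostly without phosphate.

Another concerns non-replicating HIV particles, opened with a peptide to test their need for the stabiliser IP6. At low peptide doses they make DNA without added IP6, perhaps because remaining membrane holds the core together. Each product keeps coming after its expected source of support has gone.

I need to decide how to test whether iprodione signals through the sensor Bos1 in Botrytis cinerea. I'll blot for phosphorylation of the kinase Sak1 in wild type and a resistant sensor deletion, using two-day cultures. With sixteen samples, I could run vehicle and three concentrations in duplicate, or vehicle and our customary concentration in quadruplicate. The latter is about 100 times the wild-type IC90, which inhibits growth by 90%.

I too would be inferring a route from its product. Bos1 is the thing withheld, like IP6, and phosphorylation is my yield. If abundant drug can reach Sak1 another way, four replicates would agree beautifully, and I'd wrongly dismiss Bos1.

As with the particles, concentration may decide whether the substitute operates, although here the danger would lie at the high end. I take that direction from Aspergillus fumigatus, where fludioxonil signaling needs the sensor at 1 and 10 times the IC90 but partly bypasses it at 100 times, even in a resistant mutant. The mechanism is unknown, and I can't assume the same limits for another drug and fungus.

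So I'll take the first option, giving both strains vehicle and 1, 10 and 100 times the IC90. If Bos1 carries the signal, the mutant should stay at its own baseline at the lowest doses that clearly activate wild type. I'll base my verdict on those doses and add replicates there afterwards.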